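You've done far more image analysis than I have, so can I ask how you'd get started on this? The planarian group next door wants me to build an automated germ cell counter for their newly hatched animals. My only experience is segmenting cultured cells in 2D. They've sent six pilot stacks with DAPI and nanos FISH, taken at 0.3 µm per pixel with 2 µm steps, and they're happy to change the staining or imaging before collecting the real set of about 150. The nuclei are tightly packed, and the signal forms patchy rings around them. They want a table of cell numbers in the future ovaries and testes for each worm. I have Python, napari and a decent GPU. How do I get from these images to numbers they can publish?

First ask them to add piwi-1 FISH in a separate channel. In newly hatched sexual S. mediterranea, many nanos cells where the ovaries form lack piwi-1 and are probably somatic, so nanos alone can more than double the female count. Testis counts are unaffected. Since piwi-1 also marks neoblasts (stem cells), require both signals. If theirs is another species, check the overlap in the pilot.

I'd then segment nuclei in 3D, classify each by the signals around it, and check the calls in napari. Hatchlings have few enough germ cells that reviewing 150 worms is realistic.

Fix the imaging too, because 2 µm steps give only about three slices per nucleus, too few to separate neighbors. Keep the pixel size, but ask for 0.5 to 0.7 µm steps, a 40x immersion objective matched to the mountant, and no saturation. If the far side is dim, they should mount between coverslips and image both sides. Test the whole pipeline on a few new stacks, including a sense-probe control, before they collect the rest. Nearly all dorsolateral nanos cells should show piwi-1, as should neoblasts at every depth you score.

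- Run Cellpose on DAPI in 3D, setting anisotropy to z step divided by pixel size. Crop generously around the signal for speed, and fine-tune on corrected slices from crowded areas. If nuclei still merge, try StarDist 3D, which needs fully labeled training volumes.
- Grow each nucleus by about 1 µm using scikit-image's expand_labels with your voxel spacing. For each probe, measure background-corrected intensity in that shell and the fraction that is positive.
- Train a small random forest for each probe on a few hundred labeled cells. Include plenty of negatives touching positives, since borrowed signal creates false double positives.
- Assign cells using regions the biologists draw, excluding the eyes. Presumptive ovaries lie ventrally beside and behind the brain and testes dorsolaterally. Keep an unassigned category, because neither marker distinguishes them.
- Have two people independently mark cells, blind, in about ten worms excluded from training and spanning all groups. Report precision, recall and count bias, aiming to match their agreement with each other.

Then freeze the settings and review the full set with filenames masked. Export one row per worm with double-positive ovary, testis and unassigned counts, a separate nanos-only tally, body length and staining batch, keeping both raw and corrected numbers.

Time a manual count early on. If there are only a few dozen cells per worm, clicking them in a Points layer may be quicker and is just as publishable.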